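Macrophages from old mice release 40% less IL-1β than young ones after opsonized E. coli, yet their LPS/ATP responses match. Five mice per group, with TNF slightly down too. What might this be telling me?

The likeliest explanation is that old macrophages take up fewer bacteria or sense them less well. Matching LPS/ATP responses suggest that priming and NLRP3 work under strong stimulation, while lower TNF also points upstream.

Measure uptake at 30 minutes with fluorescent E. coli, quenching or counterstaining external bacteria. Compare unopsonized bacteria with those opsonized in one serum pool. An opsonin-dependent gap implicates complement or Fc receptors, so stain for CD11b, CD64 and CD16/32. IL-1β does not always follow uptake, so before blaming reduced ingestion, adjust inocula to match intracellular loads and see whether the IL-1β gap closes.

If uptake matches, measure pro-IL-1β and titrate LPS down, since a saturating dose can hide weaker sensing. If those match too, transfect LPS into primed cells to test caspase-11, which E. coli engages but LPS/ATP bypasses.

With five mice per group, confirm the effect in a second cohort, checking cell numbers and LDH.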